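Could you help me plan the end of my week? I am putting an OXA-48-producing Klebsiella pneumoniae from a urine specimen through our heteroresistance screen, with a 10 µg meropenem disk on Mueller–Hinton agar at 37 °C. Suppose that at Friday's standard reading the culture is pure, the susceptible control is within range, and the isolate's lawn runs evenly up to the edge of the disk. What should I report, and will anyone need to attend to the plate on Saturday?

Report the isolate as meropenem resistant on Friday. You would have a pure culture, a valid control and a reading taken at the time for which the breakpoints were set, and that is all the category requires.

Saturday work becomes necessary when an OXA-48-like producer leaves a clear zone overnight. Colonies can surface in such a zone between 20 and 40 hours, so the screen stays undetermined until the plate has been reincubated. Your lawn, however, reaches the disk. There is no clear area in which anything could emerge, and a further day cannot change the answer.

Record that there is no zone, entering the disk's own diameter of 6 mm if that is your laboratory's convention. File the control measurement and purity check with it. In the heteroresistance field, note that the isolate is already resistant and has no zone to examine. Release the carbapenemase result at the same time and make your usual infection control notification.

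Then store the isolate as you normally would and dispose of the plate. Nobody needs to come in on Saturday.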